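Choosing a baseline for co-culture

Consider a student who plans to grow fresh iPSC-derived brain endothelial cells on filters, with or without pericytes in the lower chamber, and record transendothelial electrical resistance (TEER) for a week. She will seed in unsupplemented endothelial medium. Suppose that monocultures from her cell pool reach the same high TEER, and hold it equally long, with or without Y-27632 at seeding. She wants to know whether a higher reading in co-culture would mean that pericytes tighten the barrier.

A pericyte gain can mislead when seeding without the ROCK inhibitor Y-27632 weakens the control. In susceptible fresh cells, the omission costs about half the peak TEER, and pericytes restore it without detectably improving treated monolayers.

This student's monocultures perform equally well either way, so the omission leaves no deficit for pericytes to fill. Her ordinary comparison is sound. She should seed both groups from that pool, keep their medium identical and measure daily, reading a reproducible rise in co-culture as tightening by pericytes.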